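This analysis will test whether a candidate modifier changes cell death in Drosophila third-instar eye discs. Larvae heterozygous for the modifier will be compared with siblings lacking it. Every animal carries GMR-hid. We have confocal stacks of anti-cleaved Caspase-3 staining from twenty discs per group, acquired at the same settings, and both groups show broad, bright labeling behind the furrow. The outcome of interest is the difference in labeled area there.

Caspase-3 staining is suitable for this comparison. It can mislead when nearly blank normal discs are taken as evidence of low baseline death. That claim would require checking cleaved Dcp-1 in one's own controls, since results with that marker differ among laboratories. Here, GMR-hid strongly induces the death being measured in both groups, and the antibody detects it well. We will therefore use the existing images, outline the posterior eye field on maximum projections, apply one threshold, and compare the positive area fraction between genotypes, treating each larva as a replicate.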